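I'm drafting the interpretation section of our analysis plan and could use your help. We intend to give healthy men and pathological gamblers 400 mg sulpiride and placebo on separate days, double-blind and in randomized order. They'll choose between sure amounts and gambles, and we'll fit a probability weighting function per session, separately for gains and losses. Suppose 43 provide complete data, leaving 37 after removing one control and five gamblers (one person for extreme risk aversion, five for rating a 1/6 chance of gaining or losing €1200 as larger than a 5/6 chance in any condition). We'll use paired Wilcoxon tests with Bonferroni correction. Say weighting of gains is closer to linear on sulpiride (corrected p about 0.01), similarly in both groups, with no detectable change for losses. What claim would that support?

The exclusions deserve a look, since five of the six are gamblers. To create a drug effect, though, they would have to select on the difference between sulpiride and placebo. Each man is his own control, and the rating rule applies to either session and concerns basic comprehension rather than the fitted effect. Those removed would need substantial opposite responses to cancel a shift across 37 people, which seems unlikely. The imbalance mainly limits how well your gamblers represent gamblers generally. Report which sessions triggered exclusion, and rerun with everyone whose parameters can be estimated.

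The other risk is overreading the null results. A significant change for gains alongside none for losses doesn't establish that the two differ, and groups this small could hide a moderate difference in drug response.

The result would support the claim that a single 400 mg dose of the D2/D3 antagonist sulpiride reduces probability distortion for gains in men who understood the task, consistent with a role for dopamine in probability weighting. Add that you detected no effect for losses and no difference in drug response between groups. Calling the effect specific to gains would require a direct comparison of the two drug effects.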